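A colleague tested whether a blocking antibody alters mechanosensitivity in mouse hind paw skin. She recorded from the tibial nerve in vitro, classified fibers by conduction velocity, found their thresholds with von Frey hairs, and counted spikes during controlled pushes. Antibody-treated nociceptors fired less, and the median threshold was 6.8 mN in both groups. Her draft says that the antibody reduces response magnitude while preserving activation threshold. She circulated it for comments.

Matching medians like these arise when continuous thresholds are sorted into a few wide bins. If the hair below 6.8 mN delivers 4 mN, everything between them is recorded as 6.8. A fiber could move from 4.2 to 6.5 mN, a rise of over 50%, without changing its score. Hand application adds noise, while the controlled pushes measure firing much more finely. An effect on threshold can therefore look purely suprathreshold.

The claim needs the following experiment.

1. Position a feedback-controlled probe over the most sensitive part of the receptive field.
2. Ramp force continuously from 0 to 100 mN over 10 seconds. Adjust the range in pilots, slow down if spikes begin almost immediately, and then use the same rate and tip in both groups.
3. Define threshold as the measured force at the first evoked spike. This is the decisive measurement. For a linear ramp from zero, it is approximately ramp rate × (spike latency − conduction delay). Retain silent fibers as having thresholds above the maximum.
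4. Assess firing separately with 10-second steps from 2 to 150 mN.
5. Give the threshold difference and confidence interval for each fiber class. Keep the word "preserving" only if that interval excludes a meaningful shift.

She should then check whether fewer treated fibers respond to the weakest steps, as a higher threshold predicts. She should also replot firing against force minus each fiber's threshold. Curves that merge suggest a threshold shift, whereas a persistently shallower slope suggests lower gain.

Ramp and hair values cannot be pooled, since contact area and loading rate differ. Collecting both from each fiber is still useful, because the evidence favoring ramps is indirect. Slow ramps may not suit any rapidly adapting fibers she adds.

For now, the draft should say that evoked firing decreased, that hairs detected no threshold change, and that an effect on threshold is unresolved.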